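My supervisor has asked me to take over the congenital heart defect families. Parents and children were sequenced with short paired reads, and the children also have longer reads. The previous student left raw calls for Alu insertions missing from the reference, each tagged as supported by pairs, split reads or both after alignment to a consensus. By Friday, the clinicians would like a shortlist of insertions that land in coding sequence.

Before looking at gene names, I must build two separate masks, because one narrow border around Alus would leave two sources of error untouched.

The first covers 7SLRNA annotations plus 200 bp each way, and it applies to every call. These loci share ancestry with Alu and attract consensus matches, but they sit in RepeatMasker's srpRNA class. With so few true coding insertions expected, one impostor could dominate my shortlist.

The second covers reference Alus plus one fragment length each way, and it applies where pairs are the only support. I'll use a high percentile from our libraries, since it is the outlying fragments that fake insertions hundreds of bases off. Pair calls will also need two fragments or more per side. Calls with long, uniquely anchored split reads stay, as fragment size is irrelevant to them.

I can't assume those widths are ideal. I'll plot density against distance to both features by evidence type, pad out any remaining peak, and tally known insertions lost. Every shortlisted site then gets PCR.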